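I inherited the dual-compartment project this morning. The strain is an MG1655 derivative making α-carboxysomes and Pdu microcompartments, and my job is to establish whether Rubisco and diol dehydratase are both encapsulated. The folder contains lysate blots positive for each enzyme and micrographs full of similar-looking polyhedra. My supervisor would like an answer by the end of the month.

One prep is tempting, but looking alike, or even sharing shell proteins, doesn't mean these particles purify together. I could lose a whole population and blame packaging.

I'll divide the cells before breaking them. Half get the established carboxysome prep, with sonication and a sucrose gradient. Half get the established Pdu prep, with gentle detergent lysis and differential spins. I won't improvise a compromise while the selectivity remains unexplained. Then I need four measurements: both enzymes in each prep. My host may behave differently, so single-operon controls go through both routes too.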